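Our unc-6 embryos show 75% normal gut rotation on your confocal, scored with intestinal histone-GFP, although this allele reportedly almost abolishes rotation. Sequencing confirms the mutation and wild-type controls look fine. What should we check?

I would suspect the nuclear marker first. Nuclei can lie dorsal and ventral while their cells remain left and right, hiding most of the defect. Check in this order:

- Image gut and general membrane reporters at about 395 to 440 minutes and reslice into cross sections, blind to genotype. Count a ring as rotated only when both cell boundaries have moved the same way off the midline, leaving one cell dorsal and one ventral. Expect int3 and int4 to fail almost always. Int2 sometimes turns, usually backwards, so follow embryos from before rotation for direction.
- Match the published stage, rings, temperature and definition of rotation, since later movements could mask an early failure.
- Confirm that the imaged embryos' mothers are all Unc and the sequencing shows homozygosity. Heterozygous mothers would give almost exactly your 75% normal, so do this first if you recently crossed in the reporter.

If the result holds with membranes, image the published strain alongside yours. A difference between strains points to background or the reporter, so outcross and retest.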